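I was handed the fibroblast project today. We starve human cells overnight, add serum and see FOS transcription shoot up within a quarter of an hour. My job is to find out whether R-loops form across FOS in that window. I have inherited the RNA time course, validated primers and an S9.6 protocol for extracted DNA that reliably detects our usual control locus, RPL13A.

A blank at FOS would tell me little. Rapidly induced hybrids may be too fragile for unfixed extraction, however well RPL13A performs. I need to trap them inside cells, which means R-ChIP. I'll express tagged nuclear RNase H1, add formaldehyde directly to starved and stimulated dishes, sonicate, immunoprecipitate the tag and run qPCR. I want a serum-dependent gain beyond both stimulated empty-vector cells and an intergenic site, remembering that binding only implies hybrids. The rationale rests on narrow yeast evidence, so I'll run our S9.6 protocol alongside to see whether it applies here.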